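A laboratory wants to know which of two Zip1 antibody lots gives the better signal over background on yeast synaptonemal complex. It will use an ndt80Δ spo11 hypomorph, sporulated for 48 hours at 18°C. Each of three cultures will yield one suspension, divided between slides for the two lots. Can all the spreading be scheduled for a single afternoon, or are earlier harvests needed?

Sampling once after a long hold can conceal a deficit that has since been made good. This distorts comparisons when the samples recover by different amounts. Prolonged ndt80 arrest brings some severe spo11 alleles to synapsis in nearly all nuclei, probably through further breaks, and barely alters others. Alleles must therefore be ranked in Red1-positive NDT80 nuclei at peak prophase.

This strain may well gain synapsis too. However, both lots will stain the same suspension, so any gain is shared and cannot favour either. One afternoon is enough. Spread all three cultures at 48 hours, image with identical settings, and compare the lots within each culture.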